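In unlabeled serial blockface electron microscopy of the adult mouse lateral geniculate nucleus, the features commonly used to identify an input by appearance are shared by a second kind of terminal. Retinal boutons are classically recognized by their large size and pale mitochondria. However, the dendritic terminals of inhibitory interneurons, called F2 boutons, overlap them in volume. About half of F2 boutons have mitochondria that are not clearly dark, including some with pale ones. Size and pallor therefore cannot establish that a bouton is retinal. A count based on them is only putatively retinal and may be inflated, by an amount that isn't established.

The likely reason is that some interneuron terminals really do resemble retinal ones, although staining and subjective scoring could also explain the similar mitochondria. Either way, requiring large size will not cleanly separate the two classes, and it discards the many small pale boutons. The usual signs of inhibition, flattened vesicles and symmetric synapses, can be unresolvable in these images.

A workable way to recognize F2 boutons is that they both make and receive synapses. Follow each pale or ambiguous bouton through consecutive sections, and classify it as F2 if it does both, whatever its mitochondria look like. Retinal boutons often bear adhesion junctions, so count a synapse only where parallel membranes and vesicles docked on the sending side appear in at least two adjacent sections. A bouton cut off by the edge of the volume may receive a synapse that you cannot see, so leave it unresolved if you find none.

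This matters most on dendrites with triads, where a retinal bouton contacts both a relay cell dendrite and an F2 bouton that contacts the same dendrite. Where dendrites are known to receive no F2 input, or retinal terminals are directly labeled, this confusion does not arise.

Results differ between labs, and how far the overlap extends to other species, ages or preparations isn't established, so check your own material. For one set of fully contained boutons on triad-bearing dendrites, compare the retinal fraction scored from pale mitochondria alone with the fraction after an independent scorer reclassifies boutons that receive synapses as non-retinal. If the difference would affect your conclusion, the first further step to try is tracing the remaining candidates to their parent processes and excluding those that arise from interneuron dendrites.

By default, use pale mitochondria as a first screen, exclude boutons that receive synapses from the retinal count, and report the remainder as putatively retinal. If you have not screened for incoming synapses, say that the count may include interneuron terminals.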